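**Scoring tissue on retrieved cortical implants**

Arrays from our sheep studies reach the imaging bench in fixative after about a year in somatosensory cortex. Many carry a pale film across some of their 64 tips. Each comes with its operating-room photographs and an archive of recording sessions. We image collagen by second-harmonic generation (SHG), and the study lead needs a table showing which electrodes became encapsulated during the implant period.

A table that calls every collagen-covered tip encapsulated could wrongly assign scar to most of an array. Healthy pia also produces SHG, and it can tear away during retrieval and drape over the tips.

1. Find the photographs of the bare cortex and the seated array. Together they show which vessels lay under the device.
2. Tile SHG stacks over the entire uncleaned array, because cleaning destroys evidence. Use side views to distinguish tissue at the base, shanks, and tips.
3. Trace vessel walls as seen from the tip side. They are your landmarks, and masking them would still leave the membrane's collagen in the score.
4. Draw the electrode grid on the bare-cortex photograph. Mirror the tracing, since it was viewed from underneath, and overlay it. **Vessels that follow the same paths identify pia that was there before implantation.** Evidence for this test is limited, so confirm that sliding or turning the tracing worsens the fit.
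5. Review recordings from the matched electrodes, because pia could also cover tips that never pierced it. Large spikes support entry into cortex, with the membrane moving at retrieval. Include late sessions, as meningeal growth can slowly lift an array. Poor signals settle nothing.
6. Search separately for new growth, since pia and scar can coexist. Add a nuclear stain if fixation was prompt. Densely cellular collagen that runs from the base along the shanks without clear vessels suggests fibrosis but does not prove it.
7. Enter each electrode's adherent tissue as pial, probably fibrotic, or unresolved. Omit pial tissue from the fibrosis score, and repeat the analysis with and without unresolved electrodes to see whether they change the conclusion.

If vessels or photographs are missing, the comparison cannot be made. Record collagen-rich adherent tissue whose origin and position in the living animal are undetermined.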